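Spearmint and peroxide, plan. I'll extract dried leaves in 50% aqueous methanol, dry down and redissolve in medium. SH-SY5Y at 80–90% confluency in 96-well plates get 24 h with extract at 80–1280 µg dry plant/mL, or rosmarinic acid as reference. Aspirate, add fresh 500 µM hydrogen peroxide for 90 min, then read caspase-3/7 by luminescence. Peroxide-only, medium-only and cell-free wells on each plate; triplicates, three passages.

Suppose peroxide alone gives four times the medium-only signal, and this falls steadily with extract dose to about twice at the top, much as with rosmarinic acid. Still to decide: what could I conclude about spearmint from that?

A false appearance of protection would most plausibly arise during pretreatment. If the extract killed or detached cells, aspiration would remove them, leaving fewer to produce caspase signal. None of the listed controls would reveal this, and rosmarinic acid could share the effect because polyphenols can generate peroxide in medium.

Explaining the whole result this way requires losing about half the responsive cells at the top dose. That dose is expressed as dry plant, however, and corresponds roughly to 200–400 µg/mL of extracted solids and some tens to about 100 µM rosmarinic acid. Modest toxicity is possible there, but halving a nearly confluent culture in a day is less likely, particularly if the decline begins at much lower doses. Slower growth could contribute little because the cells have little room to expand, and injured cells that stayed attached would tend to raise caspase activity.

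Carried-over extract could also destroy peroxide in the medium or inhibit the luminescent reaction. Aspiration should leave only a few percent, roughly a few micromolar rosmarinic acid against 500 µM fresh peroxide. That is far too little to consume the challenge and is unlikely to halve the light output. Compounds retained by the cells could act, but that is part of the pretreatment effect being tested.

The reasonable conclusion is that spearmint pretreatment dose-dependently reduces peroxide-induced caspase-3/7 activation in SH-SY5Y cells. At the top dose, the total signal is halved and the rise above baseline is cut by about two thirds. A parallel viability reading on extract-only wells would confirm that cell loss contributes little at that dose. The similarity to rosmarinic acid is consistent with its contributing but does not identify it as the active constituent, and a 90-minute caspase reading does not establish lasting survival or neuroprotection in an animal.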